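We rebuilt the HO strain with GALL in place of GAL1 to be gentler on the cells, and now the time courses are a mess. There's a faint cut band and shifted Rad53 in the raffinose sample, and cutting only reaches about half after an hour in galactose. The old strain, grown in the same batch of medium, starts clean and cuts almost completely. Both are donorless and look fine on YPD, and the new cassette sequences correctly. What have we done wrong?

Probably nothing in the construction. GALL tends to leak more than full-length GAL1 in raffinose while giving much less expression in galactose, which would explain both the early cut band and the slow cutting. In raffinose, the off state depends on Gal80 inhibiting Gal4, which works best at a pair of adjacent Gal4 sites. GALL keeps only one of that pair, the likely reason for its leak. The clean old strain clears the medium, and YPD hides the problem because glucose adds repression of both promoters through Mig1.

I would go back to single-copy, full-length GAL1. One irreparable break is the same insult whichever promoter made it, so GALL costs you synchrony and a clean start. For a lower HO dose, induce GAL1 for 45 to 60 minutes and then add 2% glucose.

The incomplete cutting is most likely just slow, but the leak could also be selecting escapers. Without a donor, cells cut during preculture arrest, while those with a mutated site or inactive HO take over. To distinguish these, follow cutting for four hours and plate the raffinose preculture on glucose and galactose. Slow cutting should approach completion, with survival around the usual 0.1%. A plateau with much higher survival suggests escapers, though weak GALL expression could also spare cells, so sequence the cut site in a few survivors.

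If you must keep GALL, start from the freezer on YPD, test several colonies, and keep the raffinose step as short as good induction allows. Require an uncut locus and unshifted Rad53 at time zero. I would repeat the existing time courses, since their checkpoints were already active.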